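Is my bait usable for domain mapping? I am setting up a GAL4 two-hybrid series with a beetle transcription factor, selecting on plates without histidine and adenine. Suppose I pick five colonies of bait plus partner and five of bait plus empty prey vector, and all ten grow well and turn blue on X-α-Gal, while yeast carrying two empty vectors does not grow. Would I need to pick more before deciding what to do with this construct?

Most people would call that autoactivation and redesign the bait, and they would be right.

Large colony counts matter when you want to trust an absence of growth. A real interaction can turn on these reporters in only 5–20% of colonies, so five blanks would leave the question open. You would then patch about 100 separately, alongside equally large empty-vector controls.

In your example, though, all five colonies carrying the bait and empty prey vector respond. The bait is switching on the reporters with no partner present, and the blank double-empty control shows that the plates are selecting properly. Another ninety-five colonies would not make that background go away. Growth with the partner tells you nothing about binding under these conditions, and neither would growth with its fragments.

Move the transcription factor to the activation-domain vector and use its partner as bait, or remove the activating region if you can spare it. Set the present construct aside on the strength of those five colonies, and test its replacement against empty prey vector before mapping.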